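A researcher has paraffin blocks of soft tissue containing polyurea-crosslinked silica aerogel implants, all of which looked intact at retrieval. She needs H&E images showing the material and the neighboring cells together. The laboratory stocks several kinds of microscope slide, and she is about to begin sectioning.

**Which slides should she choose?**

She should use egg albumin-coated glass, which can retain this aerogel through staining and coverslipping. Evidence is sparse, so she should first inspect a test section before dewaxing and after coverslipping.

**Why would the usual adhesive slides fall short?**

Although the aerogel survives processing and cutting, it readily separates from poly-L-lysine, silane and Superfrost surfaces early in staining.

**What would she probably see on those slides?**

She would see tissue bordering an implant-shaped gap. That calls for recutting onto albumin and does not demonstrate resorption.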